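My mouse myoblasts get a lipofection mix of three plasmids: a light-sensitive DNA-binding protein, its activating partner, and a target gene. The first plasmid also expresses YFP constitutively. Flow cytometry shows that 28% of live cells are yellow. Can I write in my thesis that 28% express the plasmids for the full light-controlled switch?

Writing 28% would probably overstate it, because some yellow cells will not express the other plasmids. Despite abundant uptake, perhaps only half of expressing cells express all three, and extra DNA is unlikely to fix that. Give each plasmid a distinct constitutive reporter, compensate with single-plasmid transfections, and set each threshold using a mix missing only that plasmid. Then report the live singlets above all three thresholds. The rough half comes from limited evidence in another cell type, so rely on your own three-color count.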